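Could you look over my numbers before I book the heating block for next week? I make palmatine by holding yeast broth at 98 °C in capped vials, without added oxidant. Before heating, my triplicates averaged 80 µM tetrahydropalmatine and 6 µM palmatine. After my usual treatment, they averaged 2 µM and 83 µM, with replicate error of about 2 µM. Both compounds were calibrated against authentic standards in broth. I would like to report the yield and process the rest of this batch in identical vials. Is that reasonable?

Tetrahydropalmatine vanishes from a chromatogram at the first step of a four-electron oxidation, so its disappearance can run many hours ahead of palmatine formation. That matters when the substrate consumed greatly exceeds the new product. The gap then probably holds partly oxidized material, and longer heating can multiply the yield.

Your measurements leave no such gap. You consumed 80 − 2 = 78 µM and formed 83 − 6 = 77 µM. The difference of 1 µM is within replicate error, so there is no appreciable reservoir waiting to convert. Even complete conversion would bring palmatine only to 86 µM.

Go ahead as you intended. Report the net molar yield as product gained divided by starting substrate, which is 77/80, or about 96%, together with its uncertainty and your heating conditions. That is unusually high, so present it as a result for this batch. Process the remaining broth for your usual time, keeping the fill volume and temperature unchanged, and assay the pooled material as normal. You have no reason to book extra hours.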